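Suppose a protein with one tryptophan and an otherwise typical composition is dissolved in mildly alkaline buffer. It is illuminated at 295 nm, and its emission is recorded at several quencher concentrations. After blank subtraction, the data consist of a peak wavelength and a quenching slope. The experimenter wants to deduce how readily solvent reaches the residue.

Every emitter contributes to those numbers. Tyrosine becomes one upon ionizing, with fraction 1/(1 + 10^(pKa − pH)). At pH 8, lowering its pKa from 10.5 to 8, as some proteins do, raises that fraction from 0.3% to half.

Let tyrosinate supply a share y of the unquenched light, and let Kw and Ky be the tryptophan and tyrosinate quenching constants. Adding their intensities gives

F/F₀ = (1 − y)/(1 + Kw[Q]) + y/(1 + Ky[Q]).

At low quencher concentration [Q], this becomes

F₀/F ≈ 1 + ((1 − y)Kw + yKy)[Q].

The line is straight whatever y is, and its slope can fall on either side of Kw. Meanwhile, tyrosinate's 340-345 nm band makes a buried residue appear more exposed.

Thus y needs its own measurement. Divide a tryptophan-free variant's intensity by the original protein's at equal concentration, pH and settings. If the ratio is negligible, the slope gives Kw. Otherwise, correction is approximate, because mutation can change the background. Eliminate y by incorporating 7-azatryptophan, exciting at 310 nm and detecting near 380 nm, provided function is preserved and unlabelled protein shows no band.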